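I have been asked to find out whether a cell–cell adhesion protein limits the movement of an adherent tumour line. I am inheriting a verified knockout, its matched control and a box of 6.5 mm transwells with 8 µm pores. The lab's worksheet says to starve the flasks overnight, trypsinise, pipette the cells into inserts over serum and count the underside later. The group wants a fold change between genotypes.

I should seed densely and move the starvation onto the insert, so that junctions exist before any gradient does. Following the worksheet would break the very contacts I am testing. Controls could then cross as freely as knockouts, pulling the fold change towards one.

I will wash off the serum and put 40,000 cells in each insert, using medium free of serum, insulin and IGF1, with 150 µL above and 600 µL below. After 12 hours I will lift each insert gently into a well containing 10% serum, leaving the top serum-free. Fixation comes about 6 hours later for a fast line, or 10–24 hours later for a slow one. My readout is the knockout count divided by the same experiment's control count.

The evidence for this timing comes from one protein in melanoma, so I need a pilot showing that my controls stay alive and gather α-catenin at their borders. A spare insert fixed at transfer will reveal early crossing. Unless I see junctions in the controls, I cannot trust a negative.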